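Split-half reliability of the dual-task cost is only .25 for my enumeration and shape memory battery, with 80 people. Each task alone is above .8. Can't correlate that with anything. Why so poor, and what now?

The likeliest reason is that the cost is a difference score. Subtraction removes the ability shared by single and dual performance but keeps the noise from both. With equal variances, two scores with reliabilities of .80 that correlate at .73 give a difference with a reliability of about .25. Put your own values into (mean reliability minus correlation) divided by (1 minus correlation). If you get roughly .25, that's the explanation.

If you get much more, check whether the dual-task scores are themselves unreliable, and whether you applied the Spearman-Brown correction. Average over a few thousand random splits, stratified by condition and set size, since one split is noisy with 80 people.

For these data, I'd predict your outcome from dual-task performance with single-task performance as a covariate, ideally as latent variables so that baseline ability doesn't leak through. Also try averaging the standardised costs from both tasks, which helps if people differ in which task they sacrifice. A trial-level hierarchical model will account for the noise, but expect wide intervals.

More trials alone are expensive, as reaching .70 would take about seven times as many. Next time, titrate each task's difficulty individually, fix priorities with payoffs, and drop enumeration set sizes at ceiling. If reliability stays low, report the group cost, which can still be perfectly sound.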